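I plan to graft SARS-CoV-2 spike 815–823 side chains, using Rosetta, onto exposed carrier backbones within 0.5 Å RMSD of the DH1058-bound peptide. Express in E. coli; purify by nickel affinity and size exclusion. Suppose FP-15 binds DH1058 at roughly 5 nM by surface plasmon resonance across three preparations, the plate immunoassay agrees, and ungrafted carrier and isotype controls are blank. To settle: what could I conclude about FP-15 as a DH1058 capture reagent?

The obvious reading is that FP-15 presents the grafted segment in a form that DH1058 recognises specifically and tightly. Three preparations show that the result is reproducible, and two assay formats make an instrument artefact unlikely.

This would be undone if the antibody were binding something other than the graft, such as the carrier, the His tag or a co-purifying E. coli protein. The ungrafted carrier should share those features, and it is blank. General stickiness towards IgG would have appeared with the isotype control, which is also blank. Size exclusion further reduces the chance that aggregates account for the signal.

The remaining question is what 5 nM measures. If intact IgG flowed over immobilised FP-15, both arms could engage, making the apparent affinity tighter than that of a single site. That matters when quoting an intrinsic dissociation constant, but a capture surface benefits from the same two-armed binding, so it would not weaken the practical conclusion. As a rough guide, 5 nM corresponds to 0.75 µg/mL IgG, and free antibody at ten times that concentration should occupy about 90% of accessible sites at equilibrium.

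The straightforward reading holds. FP-15 is a reproducibly prepared, graft-dependent binder of DH1058 with an apparent affinity of about 5 nM, and is suitable for capturing that antibody under the conditions tested.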